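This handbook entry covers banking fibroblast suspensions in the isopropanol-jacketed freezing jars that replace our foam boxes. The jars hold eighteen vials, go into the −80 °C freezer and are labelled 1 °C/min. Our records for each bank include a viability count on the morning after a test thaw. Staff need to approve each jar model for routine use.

Record the jar's cooling curve before banking cells.

1. Log a probed vial of freezing medium in a normally loaded jar, because identically rated containers can differ about threefold in cooling time.
2. Confirm over about four runs that −10 to −40 °C takes roughly 30 minutes, which equals 1 °C/min. If it is much quicker, add insulation and remeasure.
3. Compare thawed pilot cells with unfrozen cells at 24 and 96 hours for death, number and secretion. Injured cells can pass the morning count, then secrete less, stop dividing and die.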